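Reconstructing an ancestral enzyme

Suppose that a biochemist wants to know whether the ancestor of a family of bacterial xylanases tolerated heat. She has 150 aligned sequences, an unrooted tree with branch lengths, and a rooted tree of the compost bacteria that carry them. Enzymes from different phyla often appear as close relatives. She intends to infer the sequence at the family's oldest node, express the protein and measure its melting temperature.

A quick analysis could resurrect the wrong ancestor. The oldest node is defined by the root, and when genes have moved often, duplication-transfer-loss parsimony tends to put that root near a tip. A few sequences then have undue influence on the reconstruction.

Begin instead with minimal ancestor deviation (MAD). Writing d for path length and a for the ancestor of leaves i and j, find the root that minimizes the root mean square of 2d(a,i)/d(i,j) − 1 across all pairs. Reconcile the result with the species tree and count transfers.

Parsimony is preferable only up to roughly 0.05 transfers per leaf, or seven to eight events here. A nearly error-free tree allows twice that. Within this range, use loss, duplication and transfer costs of 1, 2 and 5. Expensive transfers give better roots than the customary 1, 2 and 3, even where transfer is common.

Beyond this range, where these xylanases probably lie, tuning is insufficient, so reconstruct the sequence at the MAD root. Because MAD suffers when lineage rates differ greatly, also check whether neighboring roots change the inferred residues.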